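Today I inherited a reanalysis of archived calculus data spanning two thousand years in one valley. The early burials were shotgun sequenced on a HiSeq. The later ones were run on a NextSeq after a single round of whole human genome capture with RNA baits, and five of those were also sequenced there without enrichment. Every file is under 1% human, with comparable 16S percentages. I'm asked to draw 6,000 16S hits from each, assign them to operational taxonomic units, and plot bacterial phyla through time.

The order of those operations worries me most. Equal numbers of hits won't give equal numbers of usable reads, because capture can leave calculus with around half its normal assignment rate. Here that would make the later burials look poorly preserved when the difference came from the bench. The matching 16S percentages and tiny human fractions don't exclude it, and finding longer human fragments wouldn't either.

I'll start with a forecast of N × p × r, meaning hits, times the shotgun assignment rate, times the captured-to-shotgun ratio of rates. Supposing p is 0.4, my 6,000 hits would become 2,400 assigned reads in a shotgun file. With r at 0.5, a captured file gives about 1,200. It would need 12,000 hits to keep up.

Next I'll work out r for this archive, since one half is a rough guide with a slim basis. The five libraries sequenced both ways are ideal, as they share an instrument. I'll give them the same trimming, alignment, and reference database, logging the 16S percentage and assignment rate in separate columns. I shouldn't count on different software to remove the gap.

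If the rate has dropped, I'll search the rejects for host matches, low-complexity sequence, and chimeras, though these are only possible explanations. For sparse captured files, I could ask the owners to bring them to roughly double the shotgun depth. I'll check duplicates first, because capture can inflate them enormously.

For the plot, I'll assign all the hits, choose a common depth from the assigned totals, and only then subsample. I'll overlay the five pairs at that depth. Their phylum proportions ought to be close, and if so, capture needn't keep the two periods off one figure.

That agreement would cover phyla only. Any trend in species, diversity, or gene function will need its own check in the pairs before I combine the files.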